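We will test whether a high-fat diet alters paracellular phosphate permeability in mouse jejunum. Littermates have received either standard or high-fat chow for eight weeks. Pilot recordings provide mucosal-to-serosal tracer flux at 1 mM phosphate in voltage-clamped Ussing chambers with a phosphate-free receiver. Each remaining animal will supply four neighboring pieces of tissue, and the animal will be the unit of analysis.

Because even sparse, saturated carriers may supply much of the absorptive flux (Jab) at 1 mM, two pieces per mouse will receive the same gradient and tracer in reverse, giving Jba. Passive movement predicts equal fluxes at zero voltage, so we will report Jab/Jba with its confidence interval. The primary outcome will be P ≈ Jba/C, where C is donor concentration, and any excess Jab − Jba will estimate active transport. Secretion or edge damage would bias P upward. Pilot recordings will be reported only as apparent total permeability.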